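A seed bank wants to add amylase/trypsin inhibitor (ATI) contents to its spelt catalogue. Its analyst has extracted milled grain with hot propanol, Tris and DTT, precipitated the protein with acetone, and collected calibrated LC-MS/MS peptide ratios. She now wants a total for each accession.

Each measured amount equals true content times recovery, so total = Σ(content × recovery). Bulk yield barely constrains those recoveries, because ATIs are minor, salt-soluble proteins. In wheat, the propanol workflow tends to lower the terms for inhibitors 0.19, 0.53 and WASI without raising the CM-type terms. Mild extraction should therefore give a larger sum.

Extract 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8, 30 minutes, room temperature), then vacuum-dry the pooled supernatants for digestion. Evidence is mixed and spelt may differ, so compare both workflows in replicate, inhibitor by inhibitor.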